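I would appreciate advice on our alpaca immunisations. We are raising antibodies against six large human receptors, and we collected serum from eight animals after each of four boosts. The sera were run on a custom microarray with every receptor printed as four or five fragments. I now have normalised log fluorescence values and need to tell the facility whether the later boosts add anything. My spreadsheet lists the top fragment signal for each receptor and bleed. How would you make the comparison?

Check whether each receptor's fragments rise together, and wherever the brightest stays flat while others climb, compare bleeds using the average of all its log signals, including the brightest. That fragment may have peaked or saturated after the first boost. It would top every bleed, so your spreadsheet would look consistent while making later boosts seem useless.

For the check, correlate fragment pairs across bleeds within animals, average those correlations, and inspect the time courses and raw intensities. Your receptors may be unaffected. With parallel curves, or one unsaturated responder, your present score is fine.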